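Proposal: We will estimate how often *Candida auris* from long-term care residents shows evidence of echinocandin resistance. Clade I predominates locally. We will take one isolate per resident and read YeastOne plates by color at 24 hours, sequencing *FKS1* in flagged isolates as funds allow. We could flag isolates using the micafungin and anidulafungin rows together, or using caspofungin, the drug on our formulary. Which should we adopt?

Review: Repeated sampling of persistent carriers often distorts such surveys, but taking one isolate per resident prevents that.

My concern is that resistance will be counted through a surrogate for growth. When the surrogate is something that inhibited cells can still do, some successful inhibition is scored as failure. That error runs in one direction, so a larger survey will not average it away.

Your surrogate is a dye turned pink by metabolism. Some wild-type clade I isolates turn the complete caspofungin row pink despite reduced growth, and their color is indistinguishable from that of mutants. Flagging on caspofungin would exaggerate resistance and spend the sequencing budget on wild types. Nothing in the principle says that the other two rows should be more dependable, but in this species they are.

Please adopt the first option. Read micafungin and anidulafungin by color, and flag an MIC above 0.25 mg/L for either. The tentative breakpoint of 4 mg/L misses many mutants. The lower threshold rests on limited evidence, so describe flagged isolates as suspected mutants until confirmed.

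If you also tabulate caspofungin for the pharmacy, specify that entirely pink rows will be examined with a magnifying mirror. Their MIC should be the lowest concentration showing about 50% less growth than the drug-free control, regardless of color, with that endpoint validated locally and identified in the table.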